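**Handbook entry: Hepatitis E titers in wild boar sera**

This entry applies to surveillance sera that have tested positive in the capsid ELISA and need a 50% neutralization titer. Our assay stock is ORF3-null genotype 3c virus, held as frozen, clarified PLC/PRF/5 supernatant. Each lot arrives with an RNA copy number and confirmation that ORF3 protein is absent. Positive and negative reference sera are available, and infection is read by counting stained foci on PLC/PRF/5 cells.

Most people would first dilute the stock straight into serum, reasoning that virus without ORF3 must be naked. However, PLC/PRF/5 cells release this mutant in near wild-type amounts with a membrane that hides the capsid, so positive sera look negative. Pelleting does not remove it.

1. Reserve an aliquot for mock treatment with water, so that you can see what the detergent changes.
2. Add 100 µL of 10% (w/v) sodium deoxycholate in water to 900 µL of supernatant, and incubate for 2 hours at 37°C. This is the essential step, because it exposes the capsid.
3. Centrifuge in a 50 kDa polyethersulfone ultrafiltration unit at about 3,300 × g for 10 minutes. Keep the retentate, which holds the virus.
4. Process virus-free medium identically and apply it to readout cells. Add buffer exchanges if it is toxic, since damaged cells distort counts.
5. Titrate the treated virus in focus-forming units. RNA counts mislead because the mutant needs roughly fivefold more copies per focus than wild type.
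6. Run both reference sera against both preparations. Dose-dependent neutralization confined to treated virus indicates shielding. Foci scattered across all positive-serum dilutions suggest remaining envelope.
7. Confirm stripping on 10–60% iodixanol gradients at 255,000 × g for 4 hours at 4°C, measuring viral RNA in each fraction. Expect treatment to move the peak from about 1.17 to 1.24 g/mL, and rely on the shift because starting densities vary. Omit detergent only for lots already dense and equally neutralizable untreated.
8. Combine a fixed, countable dose with fourfold serum dilutions, piloting 100 focus-forming units for 1 hour at 37°C. Inoculate cells and report the reciprocal dilution that halves the count.

Support for this procedure is limited to one strain and a few animal sera, so repeat the controls for other strains, producer lines or lysates. These titers measure anti-capsid activity and do not establish protection against circulating enveloped virus.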